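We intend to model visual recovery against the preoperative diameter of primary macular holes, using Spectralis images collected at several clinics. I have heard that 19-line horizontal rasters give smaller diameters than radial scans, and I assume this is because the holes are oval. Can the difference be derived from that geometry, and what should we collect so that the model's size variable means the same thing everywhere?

Treat the opening as an ellipse. A central cut along its long axis spans the full length L, and any other direction gives less. Even for a circle of diameter D, a line passing d from the center spans only √(D² − 4d²). Both direction and line spacing are thus likely contributors, though neither is proven. The shortfall itself is known, averaging about 50 µm, but varies widely between eyes. Centered radial cuts address both possibilities. Have every clinic center 24 on the hole, measure the widest section's narrowest gap and record the mode, then fit your model to those values.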